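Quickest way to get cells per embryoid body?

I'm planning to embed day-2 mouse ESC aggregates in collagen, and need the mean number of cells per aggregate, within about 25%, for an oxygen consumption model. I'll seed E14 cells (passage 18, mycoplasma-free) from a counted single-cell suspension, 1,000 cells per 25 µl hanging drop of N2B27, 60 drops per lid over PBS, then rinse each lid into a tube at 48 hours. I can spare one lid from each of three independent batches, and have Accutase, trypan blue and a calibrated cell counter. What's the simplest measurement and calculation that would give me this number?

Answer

Pooling a lid, dissociating it and counting gives you total cells easily enough, so the question is whether either half of the division could be off by 25%. You can't just extrapolate from the 1,000 seeded, because incorporation, early death and growth in N2B27 are all uncertain.

Having enough cells isn't a concern. Even without growth, a lid holds about 60,000, which in 200 µl is 300,000 per ml and within range for most counters. Dissociation should be fine too. Day-2 aggregates are small, with little matrix, and five to ten minutes in warm Accutase with gentle pipetting normally gives single cells. They are also unlikely to have necrotic cores, so trypan-negative cells are a fair measure of the cells consuming oxygen.

The denominator deserves more thought. Dividing by 60 assumes that every drop made exactly one aggregate and that all of them reached the tube. That is a reasonable expectation for classic drops in serum, picked individually. In serum-free N2B27, some drops may contain several smaller clumps or fail to aggregate, and rinsing a lid can leave aggregates stuck to the plastic. If you recovered only 42, dividing by 60 would put you 30% low, while split aggregates would push you high. Three batches handled identically could share that bias and still agree nicely.

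So rinse each lid as you would for embedding, let the aggregates settle, and remove the medium with its loose cells. Transfer them in PBS to a small non-adherent well and count them under the microscope, which takes a couple of minutes. Draw off the PBS while watching that they stay put, dissociate in that same well in a measured 200 µl of Accutase, and count directly without spinning.

Cells per aggregate equals viable cells per ml, corrected for trypan dilution, times 0.2 ml, divided by the number of aggregates you actually saw. Average the three batch values. I'm fairly confident that will land within your tolerance.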